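Ten minutes on a Medicago root is enough to destroy about half a dose of the chitin fragment CO8. The root's own enzymes cut it into weaker pieces, so researchers testing its response underestimate how sensitive the cells are.

Mouse blood can mislead even on ice. Within a couple of hours, most of its plasma arginine may vanish, probably converted to ornithine by an enzyme. In each case, a compound is lost while it sits in contact with biological material.

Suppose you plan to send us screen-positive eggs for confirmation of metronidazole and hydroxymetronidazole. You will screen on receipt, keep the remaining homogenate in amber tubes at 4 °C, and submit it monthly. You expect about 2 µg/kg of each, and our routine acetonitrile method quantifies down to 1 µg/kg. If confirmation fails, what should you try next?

Consider the interval before rerunning anything. Your homogenate corresponds to the root or blood, and the residues to the disappearing compound. A correct screen could thus be dismissed as a false alarm. Unlike ornithine, the metabolite offers no telltale rise, since it falls too. No responsible enzyme is known, so we cannot suggest an inhibitor.

Allow for refrigeration leaving only about 40% of the metronidazole and 25% of the metabolite after a month, or 0.8 and 0.5 µg/kg here. For tubes already held, request solid-phase extraction with concentration, and validated matrix-matched calibration from below 0.5 to above 2 µg/kg. Freezing them now saves only what remains, and negatives should be reported with their storage history. For future submissions, freeze single-use portions at −20 °C on screening day and have us analyse them within a month.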